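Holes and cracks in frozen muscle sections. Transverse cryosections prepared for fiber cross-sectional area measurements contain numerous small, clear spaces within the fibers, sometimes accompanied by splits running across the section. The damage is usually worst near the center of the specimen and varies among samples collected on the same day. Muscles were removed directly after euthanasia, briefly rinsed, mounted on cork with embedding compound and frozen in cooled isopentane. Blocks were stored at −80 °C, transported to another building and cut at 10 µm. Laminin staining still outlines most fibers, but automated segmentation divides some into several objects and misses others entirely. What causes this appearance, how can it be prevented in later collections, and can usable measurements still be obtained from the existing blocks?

This is almost certainly ice crystal damage from slow freezing, since the center cools last. Rinsing, excess embedding compound and isopentane warming between samples would explain the variation. Thawing in transit can also produce holes, while splits suggest overlong immersion or cutting too cold.

For later collections:

- Skip the rinse, blot the muscle and use compound only at its base.
- Cool isopentane in liquid nitrogen until white solid forms on the beaker, around −150 to −160 °C, and recool between samples.
- Plunge for 10 to 20 seconds, keeping specimens under about 5 mm thick.
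- Use prechilled forceps and tubes, and transport buried in dry ice.
- Equilibrate blocks for 30 minutes at about −20 °C before cutting.

Cutting one test block before transport will separate freezing faults from later thawing.

Mildly affected blocks are probably usable. Segment on laminin alone, try Cellpose with manual correction, and check against hand tracings. Report minimum Feret diameter alongside area, and exclude distorted fibers using fixed criteria, blind to group. Compare matching regions, because measuring only the periphery biases fiber type and size.

For badly damaged blocks, briefly thawing and refreezing correctly can reduce the holes. Try an expendable specimen first, and analyze rescued blocks separately because fiber size may change.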